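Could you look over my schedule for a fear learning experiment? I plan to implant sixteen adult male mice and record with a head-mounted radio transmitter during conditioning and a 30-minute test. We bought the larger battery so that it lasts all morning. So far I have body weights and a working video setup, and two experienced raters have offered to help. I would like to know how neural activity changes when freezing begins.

A motionless mouse leaning its transmitter on the floor or wall looks the same whether it is freezing or resting, even to experienced raters. Adult males can do this too, so schedule a pilot first.

Take side-view video of habituated, never-shocked animals for 30 minutes, both equipped and unequipped. Compare movement, stillness, and leaning. If the equipment causes leaning or unusual stillness, retest with a smaller battery or a counterbalanced tether. Proceed once posture is normal. Failing that, give up freezing onsets, align activity to tones, and score an identically trained group without transmitters.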